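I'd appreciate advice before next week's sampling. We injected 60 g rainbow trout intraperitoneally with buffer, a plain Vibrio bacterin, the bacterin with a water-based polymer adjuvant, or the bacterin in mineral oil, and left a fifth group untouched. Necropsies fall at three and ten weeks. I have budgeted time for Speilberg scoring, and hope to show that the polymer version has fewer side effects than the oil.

Score pigmentation separately from adhesions in every fish, and add checks for fluid and fibrin. Speilberg scoring alone could flatter your polymer, because it registers pigment only in its top two grades, whereas trout given water-based vaccines can have spots and entirely free organs.

On both dates, work from coded fish. Write down any distension, open the belly without crossing the injection site, and describe fluid and residual vaccine separately, since low scores cannot exclude either. Inspect the fat below the site. Assign your Speilberg grade, then rate pigment and adhesions each from 0 to 3 (none, single, moderate, extensive).

Even when everything looks healthy, preserve the site with its fat, liver, heart, anterior kidney and spleen. Pair hematoxylin and eosin with martius scarlet blue, looking for red fibrin, especially inside vessels. Your untouched and buffer groups supply the background.

Test each score within dates using Kruskal–Wallis and Dunn's tests, and show affected/examined counts. Wait for week ten before ranking the formulations: limited evidence suggests that oil-associated pigment develops late.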